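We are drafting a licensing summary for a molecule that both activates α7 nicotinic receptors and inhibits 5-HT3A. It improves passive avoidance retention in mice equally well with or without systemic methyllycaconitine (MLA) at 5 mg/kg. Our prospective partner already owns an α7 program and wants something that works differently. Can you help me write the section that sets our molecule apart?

Most people would start by citing the MLA experiment as proof of a different mechanism. However, even twice your dose may leave roughly five-sixths of brain α7 available, which is plenty for an agonist. For now, write: "The effect persisted after MLA, but central blockade was unverified, so α7 involvement remains possible."

A stronger claim needs a blocker with demonstrated brain occupancy. NS-6740 should come near saturation at 10 mg/kg subcutaneously. Published experience is uneven, so check both blockers by forebrain radioligand binding in about four mice per dose, using your route and timing. Occupancy is the percentage fall in specific binding relative to vehicle.

Confirm that NS-6740 inhibits your molecule's α7 currents. It also inhibits 5-HT3A at micromolar levels and may spare non-channel α7 signaling, making α7 knockouts especially useful here.

Then give it 10 minutes before your lowest reliable dose. It must block a reference agonist while leaving baseline memory and exploration alone. If your molecule still works, you have grounds for setting it apart.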